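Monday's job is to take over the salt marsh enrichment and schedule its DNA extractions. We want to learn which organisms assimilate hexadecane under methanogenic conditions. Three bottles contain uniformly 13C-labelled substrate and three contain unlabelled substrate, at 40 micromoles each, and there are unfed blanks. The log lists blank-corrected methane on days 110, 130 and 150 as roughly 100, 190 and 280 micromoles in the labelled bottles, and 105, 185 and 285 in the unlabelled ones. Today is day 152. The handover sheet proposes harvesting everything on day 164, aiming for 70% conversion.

I should keep the shared harvest on day 164, with all three replicates in each treatment.

A common date goes wrong when a methanogenic culture runs weeks later on a fully labelled long-chain alkane than on the ordinary one. The labelled bottles then supply too little heavy DNA and represent an earlier stage of growth. If I had only unlabelled records, I couldn't exclude that. But this log includes the labelled bottles themselves, and they have stayed level with the controls at all three readings. Here, equal age means equal conversion, and spreading out the harvests would cost replication for no benefit.

First, I'll verify the date. At 12.25 moles of methane per mole of hexadecane, 40 micromoles can yield 490 micromoles, so the target is 343 above the blanks. Both sets were near 280 on day 150 and were gaining about 4.5 a day. Another two weeks from that reading should bring them to the target.

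Second, I'll take the routine headspace reading next week and confirm the ultracentrifuge booking. If the whole culture has changed pace, I can move the common date by a few days.

Third, on harvest day I'll measure methane in every bottle, including the blanks, before opening anything. Subtracting the blank value and dividing by 490 gives the final conversion to record with each sample.

Fourth, I'll collect the cells from all six fed bottles, extract their DNA in one batch, and run a separate density gradient for each under identical conditions. I'll measure the density of the fractions and sequence across the light and heavy regions.

Finally, I'll look for organisms consistently enriched in the heavy fractions of the labelled replicates relative to the same densities in the controls. Those are my candidate degraders. Harvesting while methane is still rising should limit the spread of label through cross-feeding, so there is no reason to wait longer.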